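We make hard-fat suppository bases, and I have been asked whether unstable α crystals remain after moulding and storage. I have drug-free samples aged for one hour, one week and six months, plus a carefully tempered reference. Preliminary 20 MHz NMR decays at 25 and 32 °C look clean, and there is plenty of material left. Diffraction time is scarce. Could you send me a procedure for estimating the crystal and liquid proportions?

The key is to restrict what can count as α while giving stable crystals enough freedom. With just one Gaussian, one damped sinc and one liquid term, unmatched β/β′ signal tends to land in the Gaussian. A softened base could then appear mostly α while containing hardly any.

1. Equilibrate replicate tubes at each temperature. Scatter can reach several percentage points when little solid remains.
2. Record about 100 µs of FID, continuing into a CPMG train long enough for the liquid to decay. The echoes help tell semisolid from liquid.
3. Build 20 α columns, exp[−½(t/T)²], with T evenly spaced over 11–13 µs. Keep this window narrow.
4. Build 40 oscillating β/β′ columns, exp[−½(Bt)²]·sin(At)/(At), with A evenly spaced over 0.145–0.190 rad/µs.
5. Add three logarithmic grids of exp(−t/T), each with 100 values. Use 17–45 µs for non-oscillating β/β′, 50 µs–2 ms for semisolid and 2 ms–1.2 s for liquid.
6. Find the B that minimises residuals for your tempered reference and lock it. Cocoa butter needs about 0.060–0.067 µs⁻¹.
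7. Fit each complete decay by non-negative least squares, varying amplitudes only.
8. Total each class, merging the two β/β′ families, and divide by the grand total. Quote semisolid on its own.
9. Independently fit the FID to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with every parameter positive and free. Calculate M₂ = 1/T² + A²/3. Expect roughly 0.007 µs⁻² for α and 0.014–0.016 µs⁻² for β/β′. A high value argues against a predominantly α solid.
10. Spend your diffraction time on a fresh sample, an aged one and a warm one, since the supporting evidence is limited to cocoa butter.

Present the results as semi-quantitative. The fit can leave several percent of false α, or assign around a fifth of the signal to β/β′ in an α sample. It also cannot distinguish β′ from β.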